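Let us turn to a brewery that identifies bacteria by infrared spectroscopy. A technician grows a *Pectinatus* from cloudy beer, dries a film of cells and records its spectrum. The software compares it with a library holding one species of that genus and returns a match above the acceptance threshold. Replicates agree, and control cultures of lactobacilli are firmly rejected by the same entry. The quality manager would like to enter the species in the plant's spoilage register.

Most people would copy down the matched name, but the software had only one *Pectinatus* to offer. Close relatives have similar cell chemistry, so an unlisted sister species may pass the same threshold. Rejecting lactobacilli is a much easier task and tells you nothing about that.

So write "*Pectinatus* sp." and note the presumptive name. Sequence nearly all of 16S against type strains, remembering that even 98% identity can span different species. Then concatenate housekeeping genes, such as *groEL*, *recA* and *gyrB*, and build a bootstrapped maximum-likelihood tree with type strains and confirmed isolates. Your isolate earns the name by falling within the species cluster. If you are unsure, calculate average nucleotide identity in both directions, with 95–96% as the boundary.

Will every sparse library make this mistake? No, the evidence is slight and laboratories disagree, so you must challenge yours. Add sequence-confirmed spectra, run the nearest relative, and examine the dendrogram alongside the scores. Once that relative separates, you can trust routine calls.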